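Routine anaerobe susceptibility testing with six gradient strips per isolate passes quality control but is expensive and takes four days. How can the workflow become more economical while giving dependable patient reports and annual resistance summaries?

I would move common species to EUCAST disc diffusion and reserve strips for the rest. Discs cost far less and give results a day after pure growth.

- Identify colonies by MALDI-TOF. Test sterile-site isolates, serious infections and treatment failures, and report mixed superficial flora without susceptibilities.
- Use discs for species with zone breakpoints, including Bacteroides, Prevotella, Fusobacterium necrophorum, Clostridium perfringens and Cutibacterium acnes. Inoculate fastidious anaerobe agar containing 5% horse blood with a McFarland 1.0 suspension, and incubate anaerobically at 35 to 37 °C for 16 to 20 hours. Longer incubation invalidates the breakpoints.
- For other species or poor growth, use about three strips, such as metronidazole, clindamycin and the relevant beta-lactam. Confirm unexpected metronidazole or meropenem resistance by MIC. Penicillin strips can read low in fastidious anaerobes, so check susceptible results with nitrocefin, though a negative cannot exclude resistance.
- Before switching, compare about 30 isolates, including resistant ones, against your strips. Run B. fragilis ATCC 25285 and C. perfringens ATCC 13124 as controls.

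For annual summaries, count each patient's first isolate per species and pool years when you have fewer than 30. Use a fixed panel on a defined group, such as all sterile-site isolates, because testing treatment failures inflates resistance. Flag the method change so it isn't mistaken for a trend. Label strip-based penicillin resistance rates for fastidious species as possible underestimates, or have a random sample of the susceptible isolates retested by agar dilution.

If volumes are too low to maintain two methods, use three strips for patient reports and freeze isolates for annual batch testing at a reference laboratory.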